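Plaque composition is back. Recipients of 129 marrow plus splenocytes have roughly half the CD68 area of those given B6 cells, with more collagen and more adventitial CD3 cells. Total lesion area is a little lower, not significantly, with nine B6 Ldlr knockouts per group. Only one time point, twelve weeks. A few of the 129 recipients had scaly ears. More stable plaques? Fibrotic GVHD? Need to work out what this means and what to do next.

My best bet is mild chronic GVHD with vascular involvement. Both strains are H-2b, but minor mismatches plus splenocytes would explain the ears, adventitial T cells and collagen. I can call these plaques macrophage-poor and collagen-rich, but not yet more stable. Lower cholesterol or intrinsic differences in 129 macrophages could also contribute, and nine per group can't exclude smaller lesions. Since the graft supplies plaque macrophages, a resistant donor background could even hide plaque growth driven by its T cells. That varies between labs and may not apply to 129, so it needs checking with marrow-only groups.

First I'll check weights and plasma cholesterol, and get ear, liver and gut scored blind for GVHD. On spare root sections, I'll measure cap thickness, necrotic core, smooth muscle actin and picrosirius red, comparing absolute areas and similarly sized lesions. Collagen concentrated in caps over small cores would favour stability. Adventitial fibrosis and concentric coronary thickening that track GVHD scores would favour alloimmune injury.

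The deciding experiment is B6 and 129 donors, each giving T cell-depleted marrow with or without splenic T cells, aiming for 12 to 15 recipients per group. The main comparison is within each donor strain. If the phenotype needs added 129 T cells, and B6 T cells do nothing, it's probably alloimmune. If 129 marrow alone reproduces it against B6 marrow alone, donor genotype is likelier. I'll confirm chimerism with Ly9.1, since both strains are CD45.2, and score skin and weight weekly.

If numbers allow, a six-week harvest will show whether macrophages never accumulate or disappear later. If mice are tight, the two 129 arms come first.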